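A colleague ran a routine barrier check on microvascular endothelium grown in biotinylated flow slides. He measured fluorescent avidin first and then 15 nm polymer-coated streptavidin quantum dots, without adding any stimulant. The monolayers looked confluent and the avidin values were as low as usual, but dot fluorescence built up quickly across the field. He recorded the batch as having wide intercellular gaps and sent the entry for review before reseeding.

The batch should be kept, because these observations do not establish gaps. Openings wide enough for dots would also admit the smaller avidin, yet avidin stayed low. His reading assumes a common pathway. Such dots seem to bypass junctions by crossing cell bodies, and an apparent permeability near four times that of avidin is plausible in resting cultures.

He should first superimpose the dot images on cell borders and nuclei. Gaps would produce lines or corner spots. A broad haze with dark nuclei would point to the cells themselves. Next he should repeat the run on a biotin-free slide. If comparable signal survives rinsing there, the dots may simply be lodged in or on the cells. Lectin staining is also useful, since glycocalyx loss may raise dot flux severalfold with little change in avidin.

To assess the junctions, he should compare avidin with 300 kDa phycoerythrin-NeutrAvidin, which ought to be slower. The dots' mechanism is unproven and may depend on their coating, so the entry should read, "Apparent dot permeability is high, with no evidence of junctional leakage."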